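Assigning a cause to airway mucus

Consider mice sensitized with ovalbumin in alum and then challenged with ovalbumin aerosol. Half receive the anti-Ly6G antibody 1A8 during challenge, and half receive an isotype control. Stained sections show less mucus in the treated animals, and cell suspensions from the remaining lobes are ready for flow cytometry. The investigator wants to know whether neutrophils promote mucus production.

Most investigators would confirm that neutrophils had disappeared and give them the credit. However, eosinophils in type 2-inflamed lungs can also express Ly6G, and 1A8 may remove both populations. Count each in absolute numbers, using gates that omit Ly6G. If eosinophils have fallen, compare an eosinophil-directed treatment, such as anti-CCR3, with its own isotype. It must preserve neutrophils and deplete eosinophils at least as well as 1A8. Should mucus persist, a neutrophil contribution is supported. Should it decline again, eosinophil loss could account for both results.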